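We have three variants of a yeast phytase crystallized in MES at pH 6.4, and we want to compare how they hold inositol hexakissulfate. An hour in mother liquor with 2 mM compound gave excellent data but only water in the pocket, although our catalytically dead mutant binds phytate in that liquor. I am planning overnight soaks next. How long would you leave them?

Look at pH before adding time. A sulfated analogue can be a hundred times weaker just 2.5 units away from where it binds well, even where phytate still binds. Measure IC50 at fixed substrate from 6.4 to well below your activity optimum. Then soak for about twenty minutes at the most inhibitory pH your crystals tolerate, using fresh precipitant solution with around 0.6 M buffer and almost saturating ligand. Carry that pH, buffer and ligand concentration into the cryoprotectant. The precedent is limited, so trust your own titrations.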